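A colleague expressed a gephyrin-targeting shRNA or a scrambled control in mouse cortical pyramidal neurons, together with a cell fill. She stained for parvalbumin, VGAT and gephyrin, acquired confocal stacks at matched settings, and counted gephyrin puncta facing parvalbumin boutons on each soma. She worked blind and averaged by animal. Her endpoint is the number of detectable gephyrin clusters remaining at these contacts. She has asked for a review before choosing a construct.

Her analysis suits her question. Counting only gephyrin-positive contacts misleads when the result is taken as the number of basket synapses, because a sizeable minority of real synapses on pyramidal somata can show no gephyrin. A synapse count would call for presynaptic markers plus GABA-A receptor labelling. How many are missed varies between laboratories, so anyone making that count should check it in their own tissue.

Here the endpoint is detectable gephyrin clusters themselves. A contact without one properly contributes nothing, and a fall in gephyrin is exactly what the assay should register. She needs no receptor channel to make this decision.

She should keep the same threshold for both groups, sample at matched depths, and confirm that each punctum lies within the filled cell. She can then divide counts by somatic area and compare animal means, reporting the knockdown relative to the scrambled control with a confidence interval. With the axis labelled as gephyrin clusters at parvalbumin contacts, she can choose her construct as planned.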